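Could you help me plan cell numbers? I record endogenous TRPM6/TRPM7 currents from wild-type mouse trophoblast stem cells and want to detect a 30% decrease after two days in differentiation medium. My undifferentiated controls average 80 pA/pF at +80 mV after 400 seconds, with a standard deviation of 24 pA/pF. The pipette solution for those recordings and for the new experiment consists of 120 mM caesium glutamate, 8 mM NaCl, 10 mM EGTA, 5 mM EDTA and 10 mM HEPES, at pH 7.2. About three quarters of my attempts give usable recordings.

A hasty plan might cut your expected current to a third to allow for MgATP inhibition, and so demand far more cells than you need. That allowance matters when amplitudes measured without nucleotide are used to plan recordings with several millimolar MgATP, because native TRPM6 protects the current only partly. Your pipette contains no MgATP, and the recipe is the same for both sets of recordings. You can use your mean and standard deviation directly in an ordinary power calculation.

1. Define the effect. A 30% decrease from 80 pA/pF is a difference of 24 pA/pF.

2. Calculate the group size. For 80% power at a two-sided 5% level, n ≈ 16 × (standard deviation/difference)², which gives 16. Allowing for the t distribution brings this to 17 usable cells per group.

3. Allow for failures. At your success rate, schedule about 23 attempts per group. The calculation assumes independent cells and similar scatter in both groups, so add more if the treated cells prove more variable.

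4. Spread the work over several independent cultures. Alternate treated and control cells each day, using the same batch of solution.

5. Keep your existing measurement. Read the current at +80 mV at around 400 seconds, confirm that it has plateaued in both groups, and divide by capacitance, since differentiation can change cell size. Fix your seal and access resistance criteria beforehand.

6. Confirm the current's identity. Look for outward rectification, and check in a few additional cells that high internal Mg2+ suppresses it.

7. Compare the groups. Report the difference in current density with its confidence interval, accounting for culture in the analysis. If cells from the same culture resemble one another strongly, add cultures rather than more cells from each.

Go ahead with your present solution and an expected control mean of 80 pA/pF.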